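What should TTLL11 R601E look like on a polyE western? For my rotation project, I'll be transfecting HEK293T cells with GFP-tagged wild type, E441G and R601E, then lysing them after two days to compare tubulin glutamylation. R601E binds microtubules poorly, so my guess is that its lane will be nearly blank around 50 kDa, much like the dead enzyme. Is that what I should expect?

Mark the positions of α- and β-tubulin with their own antibodies before you judge that lane, because it is unlikely to be blank. R601E gives markedly less polyE signal on tubulin, but an unidentified band between the two subunits persists. Wild type should show that band along with strong tubulin staining, and E441G should sit at background.

If you lump the region together, or assume that the band just under α must be β, you could conclude that R601E still works well on tubulin. Taking away the E441G value won't rescue the measurement, since that removes only ordinary background.

To see the pattern, use a 10% gel with low bis content and pH 9 resolving buffer. Add empty-vector and I594W lanes, and check with anti-GFP that the enzymes are expressed similarly. I594W should also keep the in-between band while α and β fade. Should your gel show just two bands, verify that each fades with I594W, in case the extra one is overlapping it.

Draw a separate box for each band, and report only normalised α and β as tubulin glutamylation.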